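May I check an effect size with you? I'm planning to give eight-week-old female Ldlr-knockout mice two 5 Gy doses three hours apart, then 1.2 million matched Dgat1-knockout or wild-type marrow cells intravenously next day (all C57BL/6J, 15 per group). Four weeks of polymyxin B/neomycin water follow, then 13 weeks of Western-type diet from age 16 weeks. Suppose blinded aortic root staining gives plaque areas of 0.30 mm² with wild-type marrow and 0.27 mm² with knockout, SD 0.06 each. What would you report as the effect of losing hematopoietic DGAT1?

Aortic root area reflects everything in the lesion, including foam cells, smooth muscle, matrix and necrotic core. If area were defined by thresholding Oil Red O, the signal would instead be neutral lipid, and losing a triglyceride-synthesizing enzyme could reduce staining without shrinking the plaque. However, plaque neutral lipid is mostly cholesteryl ester, which DGAT1 does not make, and tracing lesion boundaries avoids the problem.

Surviving host macrophages could hide an effect. A split 10 Gy dose followed by eight weeks of recovery usually gives roughly 90% or greater donor myeloid chimerism, and these lesions develop largely from recruited monocytes after engraftment. Concealing a true 20% reduction as 10% would require about half the relevant cells to remain host-derived, which is unlikely. Irradiation and antibiotics apply equally to both groups.

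The larger issue is what would appear if DGAT1 did nothing. The standard error of the difference is 0.06 × √(2/15), or 0.022 mm². The observed 0.03 mm² gives t ≈ 1.37 on 28 degrees of freedom, so a gap at least this large would arise in about 18% of experiments with no true effect.

The report should state that plaque area was 0.03 mm², or 10%, lower with knockout marrow (standardized difference 0.5, p ≈ 0.18), with a 95% confidence interval from 0.075 mm² lower to 0.015 mm² higher, roughly −25% to +5%. No effect of hematopoietic DGAT1 loss was demonstrated, although modest protection remains possible. Detecting a true 10% reduction with 80% power would take about 64 mice per group.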